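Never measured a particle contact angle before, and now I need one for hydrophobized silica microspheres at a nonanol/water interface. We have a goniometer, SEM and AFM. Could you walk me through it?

I'd use gel trapping, which locks the particles at the interface so you can measure how deeply they sit. First saturate the nonanol and water with each other. Dissolve 2 wt% gellan in water at about 95 °C, ideally purified through C18 silica to remove surface-active impurities.

At 50 °C, cover the gellan with warm nonanol and inject a little dilute particle suspension in isopropanol at the interface. Use minimal solvent, since it can shift the angle. Cool to room temperature and allow an hour to set. Remove the oil gently, pour on degassed 10:1 PDMS, cure for 48 hours at room temperature, then peel and wash in hot water.

The exposed caps are the parts that sat in water. Measure cap height h and sphere radius R by AFM, or by side-view SEM after thin metal coating. The angle through water follows from cos θ = h/R − 1. Measure at least 30 particles across two preparations.

Expect small caps, because nonanol wets hydrophobized silica well. It's worth first putting a water drop on identically treated glass under nonanol in your goniometer, recording advancing and receding angles. Above roughly 150°, the particles may wash away with the oil. If so, report the flat-surface values as a proxy, or, for spheres of several microns, use colloidal probe AFM against a water drop under nonanol.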